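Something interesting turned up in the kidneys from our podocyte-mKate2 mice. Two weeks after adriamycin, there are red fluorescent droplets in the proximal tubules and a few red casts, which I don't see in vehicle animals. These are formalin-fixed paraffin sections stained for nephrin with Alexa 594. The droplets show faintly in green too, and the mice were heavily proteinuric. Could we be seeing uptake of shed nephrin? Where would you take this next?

My best bet is autofluorescent protein reabsorption droplets and casts. Both are expected with heavy proteinuria, and Alexa 594 shouldn't show in green. Next is your secondary binding filtered mouse IgG, especially if it is anti-mouse. Nephrin uptake is possible but less likely. mKate2 from injured podocytes could also contribute, since it can stay fluorescent in paraffin sections and shares the Alexa 594 channel.

Take adjacent sections through the same retrieval, giving them no antibodies, secondary only, isotype control or the full stain. Image at identical settings alongside a vehicle kidney. Droplets that glow without antibodies are intrinsically fluorescent. Compare them with an equally proteinuric reporter-negative kidney, as extra red in yours would suggest mKate2. Move nephrin to Alexa 647 either way, checking for bleed-through, since mKate2 may also be adding to your glomerular signal. For autofluorescence, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, checking that it doesn't add far-red background. If the droplets appear only once secondary is added, use one adsorbed against mouse IgG with a non-mouse primary. Isotype signal suggests sticky droplets. Polymer HRP with DAB is a good fallback for stubborn autofluorescence.

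If the signal needs the nephrin primary, it is worth pursuing. Confirm with an antibody against a different epitope, ideally extracellular, co-stain for megalin and LAMP1, and blot urine for nephrin, loading by creatinine. Stain for albumin too, since even real nephrin may just be part of bulk protein reabsorption.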